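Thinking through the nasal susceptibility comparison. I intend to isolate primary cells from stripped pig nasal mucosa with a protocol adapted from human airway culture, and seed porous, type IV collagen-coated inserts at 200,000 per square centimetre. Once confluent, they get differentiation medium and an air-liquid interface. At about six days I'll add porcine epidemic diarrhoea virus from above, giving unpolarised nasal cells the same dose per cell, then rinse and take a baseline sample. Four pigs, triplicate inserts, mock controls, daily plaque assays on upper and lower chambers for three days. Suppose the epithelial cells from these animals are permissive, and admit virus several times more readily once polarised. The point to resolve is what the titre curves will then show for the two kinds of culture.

Differentiation medium and air exposure do more than polarise the cells: they also encourage mucus secretion, which could trap a sialic-acid-binding virus and let the rinse remove it. To cancel a severalfold entry advantage, however, mucus would have to intercept most of the inoculum. At about six days, junctions and apical polarity should be established while mucociliary differentiation remains immature, so a loss that large is unlikely.

The collagen and membrane support attachment, but can also retain virus moving downwards. This could reduce lower-chamber titres and makes them an imperfect measure of basal release. Neither lies between the inoculum and the apical surface, or between apically released virus and the upper sample, so the main comparison is unaffected.

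The rinse leaves some inoculum behind, and daily sampling removes some progeny. The baseline measures the former, and productive infection should rise well beyond it. With matched collection volumes and timing, sampling losses are unlikely to conceal a severalfold difference.

Both cultures should therefore show titres rising above baseline, with the polarised cultures rising sooner and standing higher over the first one to two days. If yield per infected cell is similar, the early gap should be severalfold, roughly half a log to one log. It may narrow by day three if susceptible cells become exhausted. The difference should be clearest in the upper samples, with little virus likely beneath an intact polarised layer.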